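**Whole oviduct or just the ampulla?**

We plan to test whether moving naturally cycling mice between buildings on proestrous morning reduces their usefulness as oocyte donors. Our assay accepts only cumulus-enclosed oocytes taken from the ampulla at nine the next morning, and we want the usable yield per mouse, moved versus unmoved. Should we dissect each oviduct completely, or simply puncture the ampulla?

**Best answer**

A disturbance followed by one late look does invite caution, because events in between can be erased. Competing plant buds, for instance, can finish equally long even though one dominated at first. Similarly, some stressed mice apparently ovulate early, and their oocytes have left the ampulla by morning. An empty ampulla, even with flat evening luteinizing hormone, therefore can't prove failure to ovulate. That claim requires searching both oviducts and noting oocyte positions.

But the hidden history misleads only if your conclusion depends on it. Your assay takes ampullary oocytes at a fixed hour, so a mouse whose oocytes have moved on correctly scores zero.

Puncture the ampullae in buffered saline, count the cumulus-enclosed oocytes, include the zeros, and report usable yield per donor.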